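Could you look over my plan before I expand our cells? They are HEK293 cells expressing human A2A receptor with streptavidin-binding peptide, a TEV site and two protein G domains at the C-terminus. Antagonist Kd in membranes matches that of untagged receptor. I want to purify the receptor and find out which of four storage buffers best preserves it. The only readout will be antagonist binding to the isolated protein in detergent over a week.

The usual approach is to tag the tail and validate by antagonist binding, and its flaw is that binding cannot reveal impaired signalling. On A2A, this cassette can lower agonist potency for cAMP some 20-fold despite the long tail, so work on agonist responses should use the normally signalling N-terminal version.

Your only readout, however, is antagonist binding to isolated protein. It requires no Gs coupling, and you have already checked the property that matters. Keep your line and go ahead.

Extract membranes with 0.1–0.5% dodecyl maltoside, using four to eight times as much detergent as protein by mass. Spin, then dilute the supernatant to 0.1–0.2%. Collect the receptor on IgG resin, cut it free with TEV, collect it again on streptavidin and elute with biotin. Prepare a blank from untransfected cells.

Divide one preparation among the four buffers, holding protein and detergent concentrations equal. At each time point, subtract nonspecific binding, measured with excess unlabelled antagonist, and divide by specific binding on day zero. Choose the buffer that retains the largest fraction across repeat preparations.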